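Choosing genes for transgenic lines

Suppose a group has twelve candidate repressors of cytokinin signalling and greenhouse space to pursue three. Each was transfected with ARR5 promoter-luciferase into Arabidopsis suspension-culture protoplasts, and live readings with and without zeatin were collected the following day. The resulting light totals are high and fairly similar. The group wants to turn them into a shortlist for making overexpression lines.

A shortlist is meaningful only if the control has a substantial response to lose. Here it probably has little, for two reasons. An overnight wait raises basal luciferase and masks most induction. The reporter alone also responds weakly, apparently because B-type response regulators are limiting. Ranking these totals would largely rank noise, so the assay should be repeated.

Transfect about 200,000 protoplasts with 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg candidate, equalising DNA across four to six replicates. ARR2 should enlarge the hormone-specific signal roughly tenfold or more. Six hours later, split each sample, add 200 µM D-luciferin and begin reading. Give 1 µM trans-zeatin or mock at hour seven and record until hour seventeen.

From the post-treatment areas under the curves, calculate S = AUC(zeatin) − AUC(mock), then rank candidates by 1 − S(ARR2 plus candidate)/S(ARR2). The known inhibitor ARR22 should block the response.

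The timing comes from one dark-grown culture and deserves a local check. Excess ARR2 might also hide weak repressors, so confirm that low ARR22 doses give detectable partial inhibition before discarding genes.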